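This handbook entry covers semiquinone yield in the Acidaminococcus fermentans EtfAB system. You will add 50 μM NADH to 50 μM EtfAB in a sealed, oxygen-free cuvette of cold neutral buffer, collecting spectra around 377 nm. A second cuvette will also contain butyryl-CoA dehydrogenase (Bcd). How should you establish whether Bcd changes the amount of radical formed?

A quick reading would suggest that Bcd prevents radical formation. It actually raises the yield while 377 nm hardly changes.

1. Preform semiquinone with dithionite, add Bcd and compare with the summed separate spectra. Binding probably weakens the radical's absorbance, so fits using free-protein spectra could undercount.
2. If the spectra disagree or the reaction trace is flat, freeze replicate endpoints with and without Bcd for electron paramagnetic resonance, which counts radicals independently of absorbance.
3. Use identical, nonsaturating settings so that signals are comparable, calibrate double integrals against semiquinone standards, and report those yields.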